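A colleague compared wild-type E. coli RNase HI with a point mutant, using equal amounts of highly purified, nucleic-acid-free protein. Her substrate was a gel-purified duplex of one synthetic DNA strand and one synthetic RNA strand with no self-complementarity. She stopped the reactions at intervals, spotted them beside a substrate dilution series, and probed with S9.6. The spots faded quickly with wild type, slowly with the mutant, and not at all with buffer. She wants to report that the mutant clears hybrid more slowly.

Her reading is sound. The question to ask of an S9.6 blot is whether the sample holds anything else that the antibody binds. Genomic DNA from bacteria can, because double-stranded RNA may survive a kit's RNase A step, and its abundance may differ between strains. Such preparations all need RNase III digestion, after which only the signal removed by added RNase H counts as hybrid.

Here, however, the only nucleic acid supplied is a purified synthetic duplex. Its RNA strand has no RNA partner and cannot pair with itself, and the proteins bring no cellular RNA with them. There is no source of double-stranded RNA, so an RNase III digest would add handling without changing the interpretation.

She should go ahead as planned. She can subtract the membrane background, use the dilution series to convert unsaturated spots into substrate remaining, and plot that against time for replicate reactions. Since dot blots are semiquantitative, she should describe the size of the difference as approximate, but slower fading does support slower hybrid removal.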